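A ribosome-stalling drug has a simple job before a proximity assay: keep things in place so we can see which proteins sit near ribosomes. But give too much for too long and the signal can fall, probably because the cell responds by halting translation initiation. Any preparatory step can alter a living specimen in ways we mistake for its nature.

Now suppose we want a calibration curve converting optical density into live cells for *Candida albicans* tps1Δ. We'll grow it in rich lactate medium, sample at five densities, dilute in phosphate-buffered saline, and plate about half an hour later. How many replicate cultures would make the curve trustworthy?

Notice that the cells spend time in a new environment before we count them, and whatever it does to them will recur in every replicate. The saline is our stalling drug, intended merely to hold the sample. If it kills, we get a beautifully reproducible curve that reads low, and later inocula contain more live cells than we think.

And it does kill this mutant, within 20 minutes, apparently by hypoosmotic shock. There's no established correction factor, and dividing by a control works only if both samples lose the same fraction. So dilute in sterile 1 M sorbitol and plate promptly. Check that recovery matches dilution in growth medium at each density, then use the scatter from those counts to choose your replicate number.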